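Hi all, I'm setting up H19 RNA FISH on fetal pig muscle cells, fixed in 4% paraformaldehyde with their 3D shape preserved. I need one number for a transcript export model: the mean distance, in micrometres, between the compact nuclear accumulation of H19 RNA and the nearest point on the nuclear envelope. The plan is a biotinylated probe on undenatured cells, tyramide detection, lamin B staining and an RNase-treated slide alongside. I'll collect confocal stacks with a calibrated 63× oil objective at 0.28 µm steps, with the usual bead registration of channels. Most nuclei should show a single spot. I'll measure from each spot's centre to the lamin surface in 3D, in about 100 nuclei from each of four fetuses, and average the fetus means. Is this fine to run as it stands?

Your spot is really a deposit of tyramide wherever peroxidase ends up, so I first wonder what else could put it there. Endogenous biotin and peroxidase are candidates, but the biotin is largely mitochondrial, and neither should readily give one compact nuclear focus. Both would also persist on your RNase slide. The probe could in principle bind the H19 gene, but the DNA is undenatured, and that signal would survive RNase too. A single spot fits transcription from one allele of an imprinted gene.

Could amplification move the spot? Tyramide spreads a little before binding, which enlarges the signal, but roughly symmetrical spreading leaves its centre in place. That would matter for a measurement from the edge or of intensity, and you are making neither. Abundant cytoplasmic H19 could add haze, though optical sectioning and the lamin outline should let you distinguish a nuclear focus.

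At the other end of the measurement, lamin B lies just beneath the inner nuclear membrane, an offset of tens of nanometres that is small on your scale. You are preserving nuclear shape and measuring in 3D, so projection errors don't arise, and bead registration handles the colour shift. Steps of 0.28 µm are reasonable against a typical axial resolution of 0.6 to 0.8 µm, since centres can be located between planes. A watery mountant under an oil objective could stretch axial distances, but ordinary mounting for 3D work largely deals with that, and nothing you describe suggests a mismatch.

Finally, averaging the fetus means correctly treats the four animals as your replicates, and 100 nuclei each should estimate those means well. The result will be the geometric distance from accumulation to envelope, which is the quantity you say the model needs.

Yes, I'm fairly confident this will give you a sound number, and I would run it as it stands.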